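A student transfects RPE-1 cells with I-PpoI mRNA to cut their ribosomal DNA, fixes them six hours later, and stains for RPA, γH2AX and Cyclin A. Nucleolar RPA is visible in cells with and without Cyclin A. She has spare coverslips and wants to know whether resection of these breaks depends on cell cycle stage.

The usual approach compares the groups at six hours because the signal is strong, but that image cannot show when each began resecting.

Consider how the signal builds. S/G2 cells gain nucleolar RPA within two hours, whereas G1 cells start at about four. The gap between them therefore opens early, then shrinks and may close by six. It follows that the comparison belongs at one to two hours.

Fix at 0, 1, 2, 4 and 6 hours. Since uncut cells would also lack RPA, confirm comparable early γH2AX in both groups. Count foci inside and around nucleoli, setting the threshold with catalytically inactive I-PpoI. For each group and time, calculate:

F = RPA-positive damaged cells / all damaged cells.

Verify that the signal falls after CtIP depletion and comes with RPA2 Ser4/Ser8 phosphorylation. If the curves separate and then meet, prompt resection depends on stage, and late G1 resection is a separate finding. Repeated cutting may explain it by making breaks persistent, but this is untested, and intrinsically slow G1 resection would give the same curves.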